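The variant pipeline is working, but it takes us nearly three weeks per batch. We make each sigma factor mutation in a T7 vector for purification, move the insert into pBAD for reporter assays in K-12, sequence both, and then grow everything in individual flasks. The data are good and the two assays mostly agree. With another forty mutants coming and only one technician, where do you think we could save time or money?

The biggest saving is probably to make each mutant once and use that plasmid for both purification and reporter assays. That removes forty subclonings and half the sequencing. pBAD often yields enough for biochemistry with 0.2% arabinose in a strain that can't catabolize it, such as TOP10 or BW25113.

If your T7 vector is high-copy T7lac, such as pRSF, try keeping that one instead, which leaves purification unchanged. It can give modest, IPTG-adjustable expression in K-12 without DE3. That may not hold for your construct, so blot a series of 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. A lacZ reporter strain must lack native lacZ. Prefer pBAD if you need an off state or native levels, since excess sigma competes for core polymerase.

Pilot either route with wild type and two characterized mutants, checking yield and that reporter results with the His tag match your existing data. With pBAD, include a mock purification too, since host RNA polymerase can copurify with sigma factors, especially at lower expression. If neither route works, keep both vectors but assemble each mutant fragment into both in parallel.

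I'd also change the following:

- Do the mutagenesis in plate format, and price synthetic fragments or ready-made clones against your technician's time.
- Sequence one colony per mutant by whole-plasmid sequencing, keeping a second in reserve.
- Grow reporter cultures in 96-well deep-well blocks at about 0.5 mL per well, with wild type and empty vector on every plate. Confirm first that a few known mutants match their flask results.
- Purify in parallel from 25 to 50 mL cultures using nickel spin columns or magnetic beads.

Since the assays mostly agree, run the reporters first and purify only the interesting mutants plus a few representative others. Check levels by Western, especially for the inactive ones, so you don't mistake instability for lost function.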